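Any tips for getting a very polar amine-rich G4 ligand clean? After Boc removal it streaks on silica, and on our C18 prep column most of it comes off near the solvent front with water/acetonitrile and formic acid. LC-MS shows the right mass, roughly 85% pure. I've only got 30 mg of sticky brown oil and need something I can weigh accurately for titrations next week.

I'd rerun the C18 with 0.1% TFA in both solvents, since it ion-pairs with amines and retains them much better than formic acid. Test analytically first. Load in a small volume of aqueous TFA, because DMSO or methanol can carry the compound straight through. Hold at 2 to 5% acetonitrile for five minutes, then ramp at about 1% per minute. Keep every fraction.

If that isn't enough:

- For more retention, try an aqueous-compatible C18 starting at 100% water, or 0.1% heptafluorobutyric acid, though that lingers in LC-MS systems.
- If the impurities are greasy, dissolve in minimal methanol, drip into cold ether and spin down the salt.
- If you have Boc precursor left, purify that on silica and deprotect with 4 M HCl in dioxane. The product often needs only an ether wash.

To get a weighable solid, freeze-dry the clean fractions, then repeat two or three times from 10 mM HCl, provided the ligand tolerates acid. This gives the hydrochloride, which is usually less sticky.

Even that may be hygroscopic, with an uncertain salt content, so make one stock and measure its concentration by quantitative NMR in D₂O against a standard such as dimethyl sulfone. Then freeze aliquots. Your titrations will be accurate even if the material stays an oil.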